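A treatment meant to abolish an activity often only lowers it, and a sensitive readout can make the remainder look substantial.

Soil microbiologists irradiate soil, add a bacterial strain and count the colonies that they later recover. Resistant residents can survive the radiation and multiply once the soil is wet, so their colonies may be credited to the added strain. Plating uninoculated soil exposes them.

Cell engineers use a plant hormone receptor redesigned to answer to a different chemical. At high doses it still responds weakly to the original hormone, probably because some affinity remains. In both cases, something assumed to be inert contributes to the measurement.

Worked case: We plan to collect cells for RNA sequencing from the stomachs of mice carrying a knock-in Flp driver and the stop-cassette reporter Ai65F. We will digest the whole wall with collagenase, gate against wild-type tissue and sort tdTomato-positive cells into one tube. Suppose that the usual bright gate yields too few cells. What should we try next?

Any attempt to collect more red cells relies on the unactivated reporter being dark, and an imperfect off state would add false positives. Flp is the inoculum here, and red cells are the colonies. Widening the gate resembles raising the hormone dose, since it may bring in unintended signal. Unlike soil, however, the reporter cannot be sterilized again, and a stricter gate is not known to separate its background.

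Ai65F can produce tdTomato in vessels of the stomach, other gut regions, bladder and trachea without Flp. The evidence is qualitative and the cause unknown, but the sorted pool could acquire a false vascular signature. Before widening anything, image lectin-stained reporter-only stomachs and run others through the same sort, with reporter copy number matched. Exclude shared populations using cell-type markers, then pool animals. Also test unlabeled cells for the transcript, because a cross that reports well elsewhere may miss most expressing cells here.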